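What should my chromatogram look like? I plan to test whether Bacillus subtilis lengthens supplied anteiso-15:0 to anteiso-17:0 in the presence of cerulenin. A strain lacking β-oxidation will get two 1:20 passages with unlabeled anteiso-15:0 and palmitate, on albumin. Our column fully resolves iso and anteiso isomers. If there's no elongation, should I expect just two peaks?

Best answer: Overlapping isomers are the classic headache, but your column separates them. Notice, though, that your readout is also something the organism makes for itself, and you're relying on subculturing to erase that background. Backgrounds fall by the dilution factor only when nothing renews them.

On paper, native anteiso-17:0 drops 400-fold. If it falls more slowly, you'll see an extra peak with no elongation of the feed at all, and could report a false positive.

So don't count on two peaks. In heavy-water minimal medium, these cells can take five to eight passages to lose their native chains and adapt. Leaky synthesis is one untested explanation, and other media may differ. Run GC/MS on methyl esters from every passage, using iso-branched chains as your marker of native material, since elongating your feed can't produce them. Keep a cerulenin-only culture beside each passage, and retitrate if it grows. Continue until the iso chains are undetectable before you interpret any remaining anteiso-17:0.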